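A buffer's job in a Bacillus flask is to steady the pH while we measure lipopeptide production. But concentrated MES can depress production, whether itself or through a contaminant, and acidity gets the blame.

Likewise, salt in antibody washes should just keep plant sections clean. At high levels it can dim some cell wall labels, probably by loosening binding, and the target looks rare. In both cases, the supporting recipe changes the answer.

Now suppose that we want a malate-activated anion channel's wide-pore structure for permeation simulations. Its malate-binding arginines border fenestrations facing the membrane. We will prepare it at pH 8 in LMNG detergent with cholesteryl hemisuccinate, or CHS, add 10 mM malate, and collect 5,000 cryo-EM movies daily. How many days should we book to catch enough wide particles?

That calculation assumes that our recipe lets those particles exist. CHS is our MES or salt, made abundant by gathering in micelles, and the wide pore is our missing product. The chemistry differs, though. Its sterol can occupy the fenestrations while its succinate probably competes with malate, apparently keeping lipid plugs in place. Extra days could buy only more blocked particles, and persuade us that widening requires voltage.

So schedule a purification first, omitting CHS from solubilisation onward. Book short sessions with and without malate, and classify on pore and lipid density without symmetry. Then divide the number of wide particles you need by the pilot's daily yield of them, and book that many days.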